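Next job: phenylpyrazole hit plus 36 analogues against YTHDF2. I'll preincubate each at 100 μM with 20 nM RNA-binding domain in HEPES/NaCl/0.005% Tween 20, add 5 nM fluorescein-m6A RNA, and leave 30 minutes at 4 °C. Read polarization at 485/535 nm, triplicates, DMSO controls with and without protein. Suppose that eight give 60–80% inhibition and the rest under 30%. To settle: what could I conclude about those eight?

The protein first meets a 5,000-fold excess of compound. It may acquire a ligand in its methyl-binding cage or, if that analogue is poorly soluble, stick to aggregates. Tween reduces the latter risk, although cooling favours precipitation, so individual false hits remain possible.

The RNA then arrives and spends 30 cold minutes sampling available protein, ordinarily ample for equilibration. Under illumination it tumbles slowly if bound and quickly if free, but the detector also collects any light from the compound, present in 20,000-fold excess. Mimicking 70% inhibition would take depolarized emission of roughly twice the probe's own. Ordinary phenylpyrazoles absorb in the ultraviolet and are barely excited at 485 nm, so this would require an unusually conjugated analogue or a bright impurity. Simple absorption dims both polarization components alike, while scatter usually raises polarization. Optical interference is therefore unlikely to explain all eight, and the raw intensities will expose substantial cases.

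The eight are reasonable provisional hits that most likely reduce RNA binding at 100 μM. This single concentration does not establish their potency order, selectivity or binding site. Those with normal total intensity should advance to dose–response measurements and an independent binding assay.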